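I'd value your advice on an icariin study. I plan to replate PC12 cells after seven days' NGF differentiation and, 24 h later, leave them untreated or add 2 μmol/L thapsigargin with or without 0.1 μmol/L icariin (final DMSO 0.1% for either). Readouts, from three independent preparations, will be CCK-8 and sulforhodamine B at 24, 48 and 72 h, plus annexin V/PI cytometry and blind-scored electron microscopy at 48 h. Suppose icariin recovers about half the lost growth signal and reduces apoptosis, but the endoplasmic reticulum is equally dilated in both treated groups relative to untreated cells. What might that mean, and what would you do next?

I would first ask whether the recovered signal represents surviving cells, since CCK-8 can rise with metabolic activity alone. Sulforhodamine B measures attached cell protein, however, and annexin V/PI measures death independently. If all three agree, neither altered metabolism nor extra proliferation is a sufficient explanation. Both treated groups also receive the same DMSO, so solvent cannot account for their difference.

Thapsigargin inhibits the SERCA calcium pump essentially irreversibly, and 2 μmol/L is far above the concentration needed. ER calcium should therefore stay depleted and protein folding impaired with or without icariin, which fits the equal dilation. Whether a cell then dies depends on later steps, including CHOP induction, the balance of BCL-2 family proteins and mitochondrial permeabilisation. Icariin could act on these, or on a parallel survival pathway, while the ER remains swollen. Dilation at one time point is a coarse measure, though, so equal swelling need not mean identical stress signalling.

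Next I would repeat the treatments, adding vehicle and icariin-only groups for baselines, and sample at roughly 2, 6 and 24 h. Measure PERK and eIF2α phosphorylation, XBP1 splicing and BiP for the stress response, then CHOP, cytochrome c release and cleaved caspase-3 for commitment to death. A Fura-2 recording in calcium-free medium would show whether thapsigargin empties the stores equally. Unchanged early signalling with less CHOP would place the effect at the switch to apoptosis. Unchanged CHOP with less cytochrome c release would point towards mitochondrial protection, while lower early markers would indicate dampened signalling that microscopy missed.

Your result would mean that icariin partly protects these cells from thapsigargin-induced death without visibly restoring the ER, most likely by acting downstream of the injury or alongside it. The signalling time course is the experiment to do next.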